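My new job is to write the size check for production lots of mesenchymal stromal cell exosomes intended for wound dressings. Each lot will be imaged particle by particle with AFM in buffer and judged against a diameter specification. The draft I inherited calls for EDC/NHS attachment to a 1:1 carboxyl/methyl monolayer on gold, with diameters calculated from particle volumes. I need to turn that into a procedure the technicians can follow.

I should base the procedure on poly-L-lysine/glutaraldehyde mica. Certain exosomes are taller and more plentiful there than on the draft's gold, where their volume-derived diameter is roughly halved and agrees less well with independent sizing. The volume calculation therefore would not protect us from consistently undersizing every lot.

The technicians will cleave mica and apply 150 µL of 0.01% (w/v) poly-L-lysine, 150 µL of 0.2% glutaraldehyde and 15 µL of exosomes in turn. Each stays for 30 minutes and is rinsed off with pH 7.2 PBS. They will scan under PBS within 24 hours, in tapping mode with a 0.12 N/m cantilever. Diameter will be (D²H)^(1/3), using height H and tip-corrected half-height width D.

Anyone wanting to retain gold must first run equal volumes of one lot on both surfaces, in duplicate with buffer blanks, and check identically acquired counts, heights and widths alongside electron microscopy of that lot. I am replacing the attachment section with the mica procedure before we set any acceptance limits.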